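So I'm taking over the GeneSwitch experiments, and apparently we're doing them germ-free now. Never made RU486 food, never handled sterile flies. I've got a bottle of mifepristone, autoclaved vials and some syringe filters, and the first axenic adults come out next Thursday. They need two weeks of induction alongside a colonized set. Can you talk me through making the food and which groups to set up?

I'd use 200 µM RU486 and four groups: germ-free and colonized, each with drug or ethanol alone. Aim for five vials of 20 same-sex flies per group. Repeat these with driver-only flies if available, since RU486 has effects of its own.

1. Dissolve mifepristone at 4.3 mg/mL (10 mM) in absolute ethanol. It's a reproductive hazard, so weigh it gloved in a fume hood, and hand this off if you could be pregnant.
2. In the sterile hood, pass it through a 0.22 µm ethanol-compatible filter, such as PTFE. Store it dark at -20°C.
3. On Tuesday, autoclave the food, cool to 55 to 60°C, and stir in sterile preservatives and 20 mL stock per liter. Controls get equal filtered ethanol.
4. Pour in the hood, dry for an hour, plug and leave overnight, because wet food traps flies. Refrigerate spares and remake weekly.
5. On Thursday, split the axenic adults. Colonize half using 50 µL of your lab's bacterial mix at OD600 1 per vial, absorbed before loading. Start those cultures Monday.
6. Flip every two days in the hood, germ-free first.

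Plate homogenized flies on MRS and LB at the start and end to confirm microbial status. Check induction by qPCR around day five in all four groups, as GeneSwitch can leak. Practice sterile flips on spare flies beforehand.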